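# Grow low-expression *Rhodococcus equi* references in glass

When preparing a baseline for vapA assays in *Rhodococcus equi*, you would expect growth at 30°C to keep this virulence gene off. In glass it does, and VapA protein is undetectable. But some disposable plastic tubes switch it on at 30°C. A strongly inducing lot of Sarstedt Snap Cap polypropylene tubes raises vapA mRNA about 70-fold over glass, shrinking the contrast with a 37°C glass culture to roughly threefold.

Use glass, and write "glass" explicitly in the protocol. Dilute an overnight glass-grown starter (30°C, pH 7) to an OD600 of 0.1 in 3 mL of brain heart infusion, and grow it in a glass tube for 18 hours at 30°C and 200 rpm. Expect roughly 200-fold less vapA mRNA than in glass at 37°C.

Changing supplier or polymer is no guarantee. Many polypropylene tubes induce VapA, some only slightly, and polystyrene and polyethylene terephthalate tubes can induce it too. Lots of one product may range from consistent induction to none, and tubes within a lot may differ, although this is less certain.

Induction depends on VirR and VirS, the regulators also needed at 37°C. The trigger is not a stable, readily extracted leachate, and washing with water, broth or organic solvents does not reliably remove it. A physical property of the surface is a possible but unproven explanation, as is a short-lived or poorly extracted residue on the wall.

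If you cannot use glass, use PTFE tubes, which give no detectable VapA at 30°C, or treat your polypropylene. Autoclaving, dry heat at 121°C for 120 minutes, or siliconizing each eliminates VapA protein induction in Snap Cap tubes. Replace their heat-sensitive caps with foil during heating. Start with these treatments for other polypropylene products. Whether these alternatives also match glass at the mRNA level isn't established.

The effect occurs in strains ATCC 33701, 103 and 85F. It isn't established for flasks, plates, other media or harvest times, other species, or virulence genes outside the VirR/VirS pathway, but don't assume plastic is inert there. Plastic remains fine for killed cells or genotyping.

Before relying on any plastic, split one starter among at least three tubes from that lot and three glass tubes at 30°C, with a 37°C glass positive control. Compare them after 18 hours using your assay's own readout. Plastic that matches 30°C glass is reasonable to use, but a passing sample cannot clear every tube, so keep a glass control in later runs.

When a culture must represent vapA switched off, grow it in glass.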